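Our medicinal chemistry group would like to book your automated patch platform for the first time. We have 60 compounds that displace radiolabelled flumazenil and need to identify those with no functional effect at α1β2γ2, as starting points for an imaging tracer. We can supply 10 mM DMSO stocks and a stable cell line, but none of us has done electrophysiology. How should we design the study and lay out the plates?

Start with a pilot chip to find the GABA EC10 and confirm that 1 µM diazepam at least doubles that response.

Then screen at 1 µM, or about 100 times Ki, capped at 10 µM, with 0.1% DMSO throughout. Use one compound per well: three GABA baselines, a one-minute preincubation, then compound plus GABA.

On a 384-well plate, allow five scattered wells per compound and 21 each for vehicle, diazepam, flumazenil and the inverse agonist DMCM. Repeat on another day.

Shortlist compounds within about 10% of vehicle, then confirm that they block potentiation by 100 nM diazepam, because a compound lost to plastic also looks silent.

Compounds whose potentiation is cancelled by inhibition elsewhere may pass both tests, particularly 4′-halogenated benzodiazepines. Retest the shortlist from 1 to 3000 nM, with and without 3 µM flumazenil, in four independent runs. Keep those flat in both, setting aside any that fall progressively below time-matched GABA plus flumazenil controls.

Please send 20 µL of each stock, structures, Ki and solubility data, and the cells about three weeks ahead.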